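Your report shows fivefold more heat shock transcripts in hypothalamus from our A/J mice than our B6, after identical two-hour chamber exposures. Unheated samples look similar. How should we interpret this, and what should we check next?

I wouldn't call this a strain difference in the heat shock response yet. Strains can need chamber settings several degrees apart to reach the same body temperature, and these transcripts rise so steeply with temperature that the A/J mice running a degree hotter could explain it. Similar baselines, in transcripts or resting temperature, don't exclude that.

Check any core temperature records, along with weights, cage positions, run dates and time to dissection, since Hspa1a changes quickly during recovery. Also confirm that several heat shock genes agree and that one animal isn't driving the mean.

Then repeat with temperature chips in about six mice per strain, adjusting the chamber to match core temperature and duration, and run qPCR on hypothalamus and liver. In case A/J do run hot, start them about 5 °C below the B6 setting and work upward. If the gap disappears, it was thermoregulation. If it persists, a time course will separate stronger induction from different timing.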